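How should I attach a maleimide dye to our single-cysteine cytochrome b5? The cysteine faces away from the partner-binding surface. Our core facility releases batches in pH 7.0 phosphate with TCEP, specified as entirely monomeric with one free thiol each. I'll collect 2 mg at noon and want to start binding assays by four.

Best answer: Most people would fear blocking the interface, but your dye will sit on the opposite side.

What catches my eye is a reagent trusted to modify just one group. Given time, such treatments find others, much as a cell lysate meant only to make a protein also phosphorylates it. With b5, trouble starts when the cysteine is locked in a dimer that TCEP fails to open. Prolonged labeling then decorates lysines, so such batches need about 10 mM DTT, a gel check and peptide mapping.

Your thiol, however, is already free, and at pH 7.0 it reacts far faster than amines do. Label in the ordinary way. Desalt, immediately add a fivefold excess of dye, leave it for two hours at room temperature, remove free dye and measure incorporation.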